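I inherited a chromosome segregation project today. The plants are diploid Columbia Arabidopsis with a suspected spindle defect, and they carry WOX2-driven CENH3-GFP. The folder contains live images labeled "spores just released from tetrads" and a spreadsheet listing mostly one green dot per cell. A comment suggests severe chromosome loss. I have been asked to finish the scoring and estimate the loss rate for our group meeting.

The words "just released" are what catch my eye. Spores that young should have no WOX2-driven signal yet, but they do carry a green autofluorescent dot, as even wild-type spores do until the mid-uninucleate stage. The spreadsheet probably records that dot, so I cannot derive a loss rate from it.

I need new images of late uninucleate spores, where the reporter is visible and the lone nucleus remains decondensed. Since findings from other labs do not all agree, I will establish that window myself. I will photograph progressively older buds from nontransgenic and normal diploid reporter plants at the same settings, until the false dot is absent and real nuclear dots stand out.

Then I will pick big, vacuolate spores, reject those with doublets, and count through the full depth of each nucleus. My target is three replicates per genotype, each with at least 100 spores.

Even normal plants give some four-dot spores, so I must compare whole distributions. If the mutant still runs low, I will want meiosis II spreads and a search for micronuclei in tetrads before claiming loss.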